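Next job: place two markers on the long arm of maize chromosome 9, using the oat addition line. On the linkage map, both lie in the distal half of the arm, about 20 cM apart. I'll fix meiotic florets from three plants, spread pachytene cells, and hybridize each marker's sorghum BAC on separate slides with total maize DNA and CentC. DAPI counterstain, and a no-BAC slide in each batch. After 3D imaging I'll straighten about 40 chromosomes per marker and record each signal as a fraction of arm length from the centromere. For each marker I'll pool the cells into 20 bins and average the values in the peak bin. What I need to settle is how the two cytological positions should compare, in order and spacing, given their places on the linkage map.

The two maps measure different things along the same chromosome. Centimorgans count crossovers, which in maize are scarce around the centromere and concentrated towards the ends, while your fractions measure pachytene length. Moving the chromosome into oat doesn't change the order of its loci.

I did consider whether pooling cells could distort the positions. Each meiocyte is caught at its own point in pachytene, with its chromosomes still changing length, and fixation stops it there. Uniform contraction or stretching cancels when you divide by arm length. Uneven contraction doesn't, but it cannot swap two loci within a chromosome. To reverse your estimates, it would need to bias one marker's slides against the other's by their whole separation. With the same plants and staging, I'd roughly expect shifts of a few percent of the arm, mostly appearing as scatter that your peak-bin average tolerates. Plotting fraction against arm length would show any trend.

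Expect the same order as on the linkage map, with both signals well out on the arm, probably more distal and closer together than their genetic fractions suggest. As a rough estimate, 20 cM is a fifth to a quarter of this arm's genetic length, but in the crossover-rich distal region it may cover only about a tenth of its cytological length. That is around two of your 5% bins, so the markers should be distinguishable, although the exact spacing depends on local recombination and will be uncertain by about a bin.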